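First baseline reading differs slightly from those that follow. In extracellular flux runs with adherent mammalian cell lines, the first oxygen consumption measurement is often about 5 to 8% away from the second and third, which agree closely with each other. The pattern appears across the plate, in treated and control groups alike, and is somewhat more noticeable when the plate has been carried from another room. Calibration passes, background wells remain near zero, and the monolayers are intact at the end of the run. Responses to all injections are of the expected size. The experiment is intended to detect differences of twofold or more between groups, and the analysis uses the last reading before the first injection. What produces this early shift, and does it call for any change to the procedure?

This is almost certainly normal equilibration, and it needs no change to your procedure. The plate, medium and sensors are still settling to the instrument's temperature during the first measurement. Temperature affects respiration, oxygen solubility and the sensor response, which fits with the shift being larger after the plate has been carried from another room. The first mixing cycles may also contribute as dissolved oxygen evens out and the cells adjust to being disturbed.

The close agreement between the second and third readings shows that the baseline has settled before you inject anything. Your analysis already uses the last of these, so the first reading does not enter the result. Even if it did, a 5 to 8% shift shared by all groups would be negligible against a twofold difference.

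Carry on using the last baseline reading, and leave the first in the plotted traces. If you would like a flatter start for a figure, carry the plate in an insulated box or add one more baseline cycle, but there is no reason to repeat any runs. I would only revisit this if the baseline were still drifting at the final reading or began to settle differently between groups.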